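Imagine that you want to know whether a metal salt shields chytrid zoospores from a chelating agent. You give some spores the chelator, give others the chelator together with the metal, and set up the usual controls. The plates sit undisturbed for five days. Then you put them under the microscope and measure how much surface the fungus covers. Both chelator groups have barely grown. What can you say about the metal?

Notice that the spores were still sitting in chelator when you looked. The metal could have saved their lives while leaving their growth blocked, and your measurement would hardly register the difference. So record that first reading, give all the wells plain medium, taking care to retain the spores, and measure about four days later. Each time, subtract the coverage of identically handled chelator-only wells from that of wells given both compounds. If a gap opens only afterwards, the metal preserved their ability to recover. This won't happen in every chytrid, but stopping early guarantees you won't see it.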